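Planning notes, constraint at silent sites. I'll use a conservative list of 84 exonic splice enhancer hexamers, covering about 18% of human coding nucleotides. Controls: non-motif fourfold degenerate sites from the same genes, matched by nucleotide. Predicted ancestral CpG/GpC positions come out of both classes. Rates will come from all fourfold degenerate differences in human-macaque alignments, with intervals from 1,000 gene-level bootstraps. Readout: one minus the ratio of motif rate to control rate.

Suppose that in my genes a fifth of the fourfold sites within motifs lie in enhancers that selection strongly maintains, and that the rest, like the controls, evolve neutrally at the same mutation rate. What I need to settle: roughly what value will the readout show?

Start with what each class contributes. If the neutral rate is r, your controls evolve at r. Four fifths of the motif sites also evolve at r, while the strongly maintained fifth contributes almost nothing, giving about 0.8r. The 18% coverage affects how many sites you have, and hence precision, but does not enter that ratio.

Counting every difference does have a side effect: it includes changes that turn one enhancer hexamer into another, which selection may tolerate. If a fraction f of mutations at maintained sites escapes this way, the readout becomes 0.2 times (1 − f). To halve the signal, half of those mutations would have to be harmless. Your list contains only about 2% of all possible hexamers, and although its members resemble one another, most single changes will leave the list. Overlapping motifs and differences in enhancer strength further limit harmless swaps. A rough allowance of 10 to 20% for f lowers the readout only to 0.16 to 0.18.

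The CpG/GpC filter also changes which sites you sample, but it applies to both classes, and you have stipulated equal mutation rates. It would matter if it preferentially removed the functional motif sites, and nothing here suggests a large imbalance of that kind.

You should expect a readout of roughly 0.2, probably slightly below, corresponding to a motif-to-control rate ratio of about 0.8. Under your assumptions, it is a reasonable and mildly conservative estimate of the fraction of motif fourfold sites under strong constraint.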